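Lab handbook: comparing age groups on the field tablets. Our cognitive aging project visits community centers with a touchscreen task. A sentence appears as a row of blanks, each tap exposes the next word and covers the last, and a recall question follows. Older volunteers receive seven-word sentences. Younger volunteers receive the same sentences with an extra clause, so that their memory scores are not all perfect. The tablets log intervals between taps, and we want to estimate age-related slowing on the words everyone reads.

1. Give both age groups the same sentence lengths before comparing speed. Tapping through blanks is still moving-window reading, in which longer sentences can shorten times on unchanged words by about a quarter, despite harder recall. That alone could make equally fast older readers look a third slower, since 1/0.75 ≈ 1.33.

2. If two difficulty levels are needed, randomize them within each age group. A length covariate cannot repair existing records in which age determines the version.

3. Keep trial numbers, fillers and question proportions equal, because practice and probing also alter pace, though less strongly.

4. With both versions randomized, fit log(RT) ~ age_group * length + trial + (1 | participant) + (1 | item) on shared words. Code both factors as −0.5 and +0.5, so that the age coefficient b averages over versions, and report 100 × (exp(b) − 1) percent.

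5. Repeat without the short version's last word, which carries wrap-up time. This check cannot replace step 1, because earlier words are affected too.

6. Inspect the length effect in each age group. The expected size is only a starting estimate and may vary with age.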